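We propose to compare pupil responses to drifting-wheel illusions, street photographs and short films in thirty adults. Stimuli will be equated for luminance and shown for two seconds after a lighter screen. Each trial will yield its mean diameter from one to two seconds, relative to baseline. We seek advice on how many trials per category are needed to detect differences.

Most reviewers would ask about unequal luminance, but you have equated it. My concern is that scoring starts long after the trigger. An effect that reverses in the meantime looks small or even opposite, however many replicates you collect. Seedling roots slowed by rapamycin can likewise resume normal growth within two days, possibly because the drug precipitates, so final length understates their sensitivity.

Your short-lived effect is a constriction to illusions, which begins recovering around one second. More trials could simply make you confident of an apparent dilation.

Categories can diverge by 350–500 ms, so change the score before choosing a number. Use mean baseline-corrected diameter over the full two seconds, and add the slope from about 400 to 650 ms. Include physically matched wheels that appear stationary, since contrast might explain the dip. Then pilot both measures and calculate trial numbers from the variability of their within-participant differences.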